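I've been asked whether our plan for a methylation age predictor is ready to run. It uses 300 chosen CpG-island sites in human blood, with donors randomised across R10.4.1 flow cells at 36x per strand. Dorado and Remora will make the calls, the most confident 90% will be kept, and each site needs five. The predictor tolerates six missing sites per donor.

One pass mark, set on the whole population, is being applied to a special subset. If that subset scores low by nature, its valid members will fail together. I remember this from drug-pocket prediction, where a cutoff from soluble proteins rejects many real pockets in membrane receptors, probably in part because other cavities draw off the simulated probes.

Our special subset is the islands. Some positions there probably look ambiguous however often they're read, so more depth may rescue few. The casualties appear mainly unmethylated, and we could end up unable to score perfectly good samples.

For this pipeline, discarding a tenth of calls can take roughly a tenth of island sites below five. That estimate is thinly supported, but it would mean thirty missing sites against our allowance of six. I'll ask for a pilot before signing off. I'll set the threshold genome-wide, tabulate calls before and after filtering, and count newly failing sites in islands and in our 300, separately from those never covered five times. If filtering takes us past six, I'll test another caller against bisulfite measurements.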